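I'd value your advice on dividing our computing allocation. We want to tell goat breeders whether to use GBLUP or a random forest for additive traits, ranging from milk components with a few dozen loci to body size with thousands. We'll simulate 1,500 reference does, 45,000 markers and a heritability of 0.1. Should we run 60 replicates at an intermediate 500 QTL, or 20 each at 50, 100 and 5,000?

Your traits differ in how widely their signal is dispersed, and only one of your methods responds much to that. In any such contest, a single middle setting can conceal a reversal at one end. GBLUP assigns every marker the same prior variance however many loci matter. A forest probably benefits when a few large loci give it somewhere to focus. At 500 QTL you would expect a very precise GBLUP win, and might wrongly extend it to the milk components.

Take the second design. Near 50 QTL, a tuned forest can beat GBLUP on an entirely additive trait, and 1,500 animals at a heritability of 0.1 are favourable conditions for that. Expect the lead to be modest and gone by about 100 QTL, since the forest deteriorates as loci are added while GBLUP changes little. Your marker panel and linkage disequilibrium may move that boundary. Nest the QTL sets, tune on a separate replicate, and give breeders the paired accuracy difference and its standard error for each QTL number.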